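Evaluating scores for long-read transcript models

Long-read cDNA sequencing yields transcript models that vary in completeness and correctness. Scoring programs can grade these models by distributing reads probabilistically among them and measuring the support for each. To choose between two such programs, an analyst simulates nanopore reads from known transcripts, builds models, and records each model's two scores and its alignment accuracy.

A slightly shortened model may surrender all its reads to a fuller version, earning a bottom score despite high accuracy. When these models accumulate, a single correlation can favor a program mainly for its handling of redundancy.

Identify each program's bottom band, checking read counts and containment. Calculate Spearman correlations with accuracy for all matched models, then again without models in either band. Always publish the pair, because removal can reverse the ranking and itself depends on the scores. Prefer one program overall only when it leads in both analyses.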